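# Deciding which ChIP-seq peaks are non-alignable between species

## Can I call liftOver failures non-alignable?

Not on that evidence alone. For REST binding peaks compared between human and mouse embryonic stem cells, permissive liftOver and the Ensembl EPO multispecies alignment each leave roughly 30% unplaced. They miss partly different peaks despite their similar mapping rates, so combining them cuts the unplaced fraction by about half.

Differences in how the pipelines anchor and filter matches may explain this, but that has not been shown. Some extra placements could instead reflect unequal cutoffs, or paralogous or repeat-derived matches. Either way, requiring both sources to fail gives a more cautious non-alignable set.

## How do I combine the sources?

Use pairwise chains and an independently built multispecies alignment, with matching assemblies. The thresholds below are workable, though not proven best.

1. Run liftOver with minMatch set to 0.1, which requires 10% of a peak's bases to map.
2. Query the same peaks against EPO, accepting those with at least one base aligned to a base, rather than a gap, in the target species.
3. Call a peak alignable if either source places it, and non-alignable only if both fail.
4. Call an alignable peak conserved if its mapped region overlaps a peak in the other species by at least one base. Keep alignable but unbound peaks separate from non-alignable ones.

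The non-alignable fraction is 1 − (A + B − C)/N, where A and B count each source's successes, C counts shared successes, and N counts all peaks.

## How do I know the extra placements are real?

Their accuracy is not established, so check your own.

Query a few hundred liftOver failures and some successes against EPO, requiring 10% aligned in both. If many failures map with matching flanking genes and shared placements agree, keep the union. If few map, keep liftOver alone. If placements conflict or break gene order, tighten the cutoff. If you cannot check, use the union and mark single-source placements uncertain.

## When is the second source worth the work?

The halving applies to hg19, mm10 and EPO release 73. Its size is not established for other factors, newer assemblies or other species pairs, so do not simply halve your own failure rate.

Ordinary liftOver remains appropriate between assemblies of one species. For human-mouse REST, expect comparisons of conserved and non-conserved binding to change little whether non-alignable peaks are excluded or counted as non-conserved, though this rests on practical experience alone.

If you have only liftOver, report its failures as "not mapped by liftOver". If you will count or analyze the non-alignable group itself, use both sources.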